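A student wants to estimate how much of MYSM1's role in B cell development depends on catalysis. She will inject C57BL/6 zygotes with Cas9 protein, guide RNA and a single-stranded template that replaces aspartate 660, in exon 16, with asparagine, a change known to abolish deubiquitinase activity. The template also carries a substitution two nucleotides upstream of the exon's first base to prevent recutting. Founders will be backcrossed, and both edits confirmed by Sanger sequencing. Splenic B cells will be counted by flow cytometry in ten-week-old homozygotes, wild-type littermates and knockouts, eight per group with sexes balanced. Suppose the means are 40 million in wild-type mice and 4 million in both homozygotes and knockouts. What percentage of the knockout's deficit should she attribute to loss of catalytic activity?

The arithmetic suggests 100 percent, since homozygotes and knockouts both lose 36 million B cells. That attribution requires the edited allele to make normal amounts of MYSM1 that lacks only catalytic activity.

The second substitution undermines this. Two nucleotides upstream of an exon's first base lies the A of the nearly invariant AG splice acceptor. Changing it should largely abolish normal splicing into exon 16, causing exon skipping, cryptic acceptor use or intron retention. The likely outcome is a degraded transcript or a truncated or internally deleted protein. Even an in-frame skip would remove part of the catalytic domain, including residue 660. This could readily reproduce the entire knockout phenotype. Backcrossing will not separate such closely linked edits, and genomic Sanger sequencing confirms their presence without testing splicing.

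No percentage can be assigned to catalysis from these mice, because the allele probably behaves as a null regardless of D660N. She should remake it with the acceptor intact, using a synonymous blocking change away from splice signals or a different guide. RT-PCR across exon 16 and immunoblotting should confirm normal splicing and protein abundance, ideally alongside a line carrying only the blocking change. Only then would the same counts support attributing essentially the whole deficit to catalysis.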